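Yeast library screens are meant to find genes whose extra copies cure a defect. I read that a fragment ending inside a gene gives its protein a foreign tail, which can, for unknown reasons, produce a rescue that normal protein cannot. A detection tag there can falsely confirm it.

Light-driven pumps tested in frog eggs can suffer the reverse: even a small C-terminal tag may erase their current, possibly through obstruction or poor delivery. Either way, a few appended residues change what a protein does.

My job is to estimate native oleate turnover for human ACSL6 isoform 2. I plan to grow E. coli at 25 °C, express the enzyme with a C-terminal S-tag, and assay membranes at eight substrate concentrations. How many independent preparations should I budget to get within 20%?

Every preparation would carry the same foreign tail, so replication would only tighten a possibly biased estimate. For this isoform, a short C-terminal tag can lower activity per enzyme about tenfold compared with an N-terminal tag, probably by obstructing domain closure. Unlike a silent pump, it would still give convincing curves. Matching published values won't help if those enzymes had tails too.

Other labs' findings conflict, so I'll check before budgeting. I'll make an N-terminally His-tagged version with its native C-terminus, and express it, the S-tagged version and untagged enzyme separately. One anti-ACSL antibody will quantify all three, counting monomers and dimers. Then I'll set the replicate number from the scatter of a construct whose kinetics match the untagged enzyme's.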